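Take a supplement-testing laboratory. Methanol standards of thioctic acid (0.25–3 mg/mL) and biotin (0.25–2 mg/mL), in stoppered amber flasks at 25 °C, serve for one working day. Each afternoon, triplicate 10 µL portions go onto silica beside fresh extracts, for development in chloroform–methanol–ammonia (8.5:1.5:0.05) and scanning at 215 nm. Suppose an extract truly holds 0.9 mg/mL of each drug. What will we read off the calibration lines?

A 10 µL portion of a 0.9 mg/mL extract puts 9 µg of each drug on the plate. The standards span 2.5–30 µg of thioctic acid and 2.5–20 µg of biotin, so both readings are interpolations. Standards and extracts share the same plate, development and scan, leaving the age of the standards as the main difference.

Any loss from the standards would make the fresh extract read high. A 10% loss, for example, would turn 0.9 into 1.0 mg/mL. Both drugs are carboxylic acids and could form methyl esters, but esterification without a strong acid catalyst is very slow at 25 °C. Thioctic acid's disulfide ring can open and polymerise, but this is driven chiefly by light or heat, which amber glass and room temperature largely remove. Biotin's thioether oxidises little without an added oxidant. Loss over a working day is likely to be, as a rough estimate, a percent or less, shifting the result by no more than about 0.01 mg/mL.

Evaporation would act in the opposite direction, concentrating the standards and lowering the reading. A 5% bias would require about 0.5 mL to escape from 10 mL, far more than a stoppered flask loses through brief openings. Biotin's limited solubility in methanol also means that its top standards need care to dissolve fully, but a shortfall large enough to tilt the line would be visible as solid, and clear solutions held at constant temperature give little reason for concern.

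The calibration lines should therefore return about 0.9 mg/mL for thioctic acid and about 0.9 mg/mL for biotin, within the usual densitometric scatter of a few percent. No correction is needed for keeping the standards through the day.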